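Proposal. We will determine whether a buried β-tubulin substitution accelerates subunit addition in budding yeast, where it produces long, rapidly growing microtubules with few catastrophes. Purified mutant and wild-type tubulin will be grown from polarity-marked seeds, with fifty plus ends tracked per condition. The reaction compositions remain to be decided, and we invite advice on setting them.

Review. Confusing plus and minus ends would be my standard objection, but the marked seeds answer it. Your choice of compositions is harder, because the property under study may move the assay's operating range. Subunits that join ends more readily may also assemble without seeds, at concentrations where normal subunits stay dissolved.

If your hypothesis is right, copying wild-type conditions could therefore yield no usable rates, and enhanced assembly might be reported as a defect.

Please commit first to titrating the pure mutant from the wild-type range, about 0.5 to 0.9 µM, down to roughly 0.1 µM. It may be measurable only where wild type is not. State that in this event you will fit rate against concentration for each and compare slopes.

As a contingency if no dilution works, propose 1:1 blends against wild type at totals of 0.5, 0.7 and 0.9 µM, acknowledging the slender precedent. Include 0.45 µM wild type alone, which must fail to grow before you credit the mutant for growth in the blends.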